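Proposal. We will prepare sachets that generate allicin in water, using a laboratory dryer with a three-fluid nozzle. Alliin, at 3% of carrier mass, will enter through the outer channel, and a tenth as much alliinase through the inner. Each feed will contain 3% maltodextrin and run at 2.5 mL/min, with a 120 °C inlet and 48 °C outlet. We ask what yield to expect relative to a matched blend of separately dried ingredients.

Review. Many readers will fear for the enzyme in 120 °C air, but the outlet is only 48 °C, and alliinase withstands such mild drying in maltodextrin very well.

My concern is that a reaction meant for the user's glass has an opportunity to start in flight. Droplets solidify from the outside in. A bulky catalyst near the surface tends to be immobilised early, whereas one in the middle stays in solution, within reach of any small reactant diffusing inward.

The proposal puts alliinase in that second position, where it probably consumes part of the alliin during the second or so of drying. Allicin is unstable, so making it then reduces what the sachet can deliver. Expect a yield more than 20% below that of the reverse arrangement, and thus well short of the blend. The authors might wrongly decide that co-drying is inherently inferior, or buy more enzyme to cure a shortage of substrate.

Please revise the method to feed alliin through the inner channel and alliinase through the outer, since limiting early conversion matters more here than shielding the protein. Keep the proposed loadings, flows and temperatures. Assay both powder and blend an hour after dissolving, against a maximum of 0.46 mg allicin per mg alliin. With the feeds exchanged and the sachets sealed dry, the expected result is a powder that matches the blend.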